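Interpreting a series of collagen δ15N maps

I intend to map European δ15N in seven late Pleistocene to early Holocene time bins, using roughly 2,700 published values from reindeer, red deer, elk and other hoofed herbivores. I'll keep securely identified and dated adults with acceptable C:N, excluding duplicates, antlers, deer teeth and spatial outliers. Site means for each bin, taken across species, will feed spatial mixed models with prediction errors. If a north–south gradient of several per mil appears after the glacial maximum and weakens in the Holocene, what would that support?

If your maps turned out to mislead despite all that screening, I would look first at the averaging across species. Reindeer dominate cold northern assemblages, while red deer and other temperate animals spread later. A fixed dietary offset could therefore create a gradient that fades as the fauna changes, and neither C:N screening nor prediction errors would reveal it.

The size required makes that an unlikely explanation for the whole pattern. The artefact is approximately the species offset multiplied by the change in that species' share. Differences among coexisting ungulates are roughly 1–2‰ and vary in size and sign between settings, so a 1.5‰ offset with a 60% change in composition gives only about 0.9‰. Producing several per mil would need a large, consistent offset and almost complete replacement. By contrast, single species such as reindeer or red deer vary by several per mil across places and periods, following the plants and soils beneath them. You can check this by adding species to the model, or by mapping the best-sampled species separately. I would expect the slope to shift somewhat and survive.

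The other route is changing coverage. Northern sites are scarce around the glacial maximum, so a gradient could seem to appear simply because the north becomes sampled. This matters mainly for dating its onset, and much less for its later weakening. Comparing bins over their shared area, and masking poorly predicted regions, should deal with it.

Your result would support a real, changing geographical gradient in the nitrogen isotope baseline of herbivore forage. If values are lower in the north, the natural reading is nitrogen-limited cycling in cold, young or recently thawed soils, with the contrast fading as soils and vegetation developed under Holocene warming. The maps alone would not separate temperature, moisture, permafrost and mycorrhizal effects, but they would show why dietary studies need baselines matched in place and time.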